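A reference strain is meant to stand in for its species. But choose the one for Gardnerella vaginalis, and you'll detect no formate, an acid that its relatives secrete, probably because its formate-making enzyme is truncated. You would credit a whole species with one stock's peculiarity, and any trusted stock can mislead you that way.

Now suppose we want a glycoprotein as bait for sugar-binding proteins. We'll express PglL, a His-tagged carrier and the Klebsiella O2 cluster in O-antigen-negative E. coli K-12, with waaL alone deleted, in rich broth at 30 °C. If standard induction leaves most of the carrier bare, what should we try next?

Notice that we've taken the host on trust, so whatever it contributes will look like a fault in our constructs. K-12 is our reference strain, and we could waste weeks tuning expression. There is one difference: Gardnerella seems to have lost a function, while K-12 has kept too much.

Its remaining O-antigen genes can suppress foreign glycosylation even with waaL gone. We don't know how, and some systems manage well anyway. With PglL and O2, though, removing them can take you from a tenth modified to nine tenths. So quantify conversion on an unsaturated blot, and confirm that the glycan is made. If conversion really is low, delete wbbH through wbbL, keep wecA, and compare sugar yields under identical induction.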